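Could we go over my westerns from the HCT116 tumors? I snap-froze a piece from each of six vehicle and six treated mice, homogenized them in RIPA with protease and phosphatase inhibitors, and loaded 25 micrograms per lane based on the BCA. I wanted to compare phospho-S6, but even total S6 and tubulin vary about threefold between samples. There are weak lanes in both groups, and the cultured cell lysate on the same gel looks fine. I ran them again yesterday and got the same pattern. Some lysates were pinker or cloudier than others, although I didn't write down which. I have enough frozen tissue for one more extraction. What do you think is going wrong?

Most likely your 25 micrograms contains varying amounts of living tumor protein. The repeatable pattern and good cell control point to the lysates rather than the blotting.

Check the membrane with Ponceau, or run leftover lysate on a Coomassie gel, to separate these causes:

1. Blood, fluid or necrosis is diluting the tumor protein. Strong albumin near 66 kDa or globin near 15 kDa in weak lanes supports this, while smearing suggests necrosis or degradation. Select pale, firm rim tissue next time.
2. Fat or debris is inflating the BCA. Those lanes will look faint overall. Spin again, avoid the fat layer and repeat the assay.
3. Extraction was incomplete. If you saw fragments or stringy lysate, pulverize the tissue frozen and sonicate briefly.

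Look at the leftover tubes too, matching color and cloudiness to the weak lanes, and check H&E if you fixed matching pieces.

Only then extract again. Trim on dry ice, use 10 to 20 microliters of cold RIPA with fresh inhibitors per milligram, and clear twice at 14,000 g for 15 minutes at 4°C.

Report phospho-S6 relative to total S6 within the linear range, though that ratio won't rescue badly necrotic samples. If lanes stay uneven, phospho-S6 staining on any fixed tissue lets you score viable areas alone.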